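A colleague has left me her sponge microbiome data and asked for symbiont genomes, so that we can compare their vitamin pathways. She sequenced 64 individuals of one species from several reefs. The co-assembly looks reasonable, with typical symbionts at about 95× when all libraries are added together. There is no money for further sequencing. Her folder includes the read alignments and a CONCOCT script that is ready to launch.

A quick run of that script could put vitamin genes in the wrong symbiont. Each sponge contributes only about 1.5×, so logged coverages would partly reflect pseudocounts and sampling luck. Dropping sponges won't deepen the rest, and pooling them all would erase their differences. I'll therefore model the counts as a multinomial mixture, for which 64 samples are an asset.

I need x_ij, the reads on contig i from sponge j, for contigs over 1 kb. Hierarchical clustering of the top 20% by read count, using cosine distance, will seed K genomes. Working in logs, I'll calculate memberships q_ik ∝ π_k ∏_j a_kj^x_ij, then refresh the mixing weights π_k ∝ Σ_i q_ik and sponge proportions a_kj ∝ Σ_i q_ik x_ij, normalizing each. Once repeated rounds converge, every contig joins its most probable genome. I'll take the K with the lowest BIC, here −2 log L + 65K log N for likelihood L and N contigs.

Symbionts that track each other may remain merged. The advantage isn't seen everywhere, either, so I'll try both binners on simulated reads at this depth and check the real bins with single-copy genes.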